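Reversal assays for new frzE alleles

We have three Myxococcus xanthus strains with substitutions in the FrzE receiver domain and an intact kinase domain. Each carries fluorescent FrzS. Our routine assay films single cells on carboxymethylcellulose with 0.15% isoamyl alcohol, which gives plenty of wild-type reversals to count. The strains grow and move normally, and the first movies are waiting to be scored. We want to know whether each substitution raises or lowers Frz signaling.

Do not classify these alleles from the routine dose alone. The receiver domain is a brake, and you might expect cells lacking it simply to reach the wild-type plateau sooner. Instead, they reverse more than wild type under weak stimulation and nearly stop under strong stimulation. At 0.15%, a lost inhibitor can look like a lost activator.

1. Titrate every strain from zero through the wild-type plateau, alongside wild type and a kinase null. This step matters most, because low doses separate a frequently reversing brake mutant from the null. Sample closely around half the plateau dose, roughly 0.075%.

2. Image about every 15 seconds for at least 10 minutes per cell. Count a direction change only when FrzS switches poles, and divide verified reversals by tracked time. Stick-slip movements otherwise inflate low rates.

3. Plot frequency against dose without forcing a saturating fit, which would hide a decline. Find where each mutant crosses below wild type and compare strains on both sides. Locate this point yourself, since it may shift with conditions.

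4. If reversals collapse, delete the amplifier FrzZ and repeat the titration, including the frzZ single mutant. With excess signal, weakening the pathway should restore high-dose reversals to about the moderate single-mutant level. With insufficient signal, there should be no rescue. At low doses, expect the double mutant to resemble its receiver-mutant parent if the regulators act independently.

5. Combine the allele with a hyperactive FrzCD receptor and film without alcohol. That receptor alone gives frequent reversals, so a sharp reduction in the combination reproduces the collapse where alcohol toxicity cannot explain it.

Record an allele as a probable loss of inhibition when it raises low-dose reversals and its collapse is rescued by weakening the pathway. Describe over-signaling as a genetic inference, since the molecular mechanism is unresolved.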